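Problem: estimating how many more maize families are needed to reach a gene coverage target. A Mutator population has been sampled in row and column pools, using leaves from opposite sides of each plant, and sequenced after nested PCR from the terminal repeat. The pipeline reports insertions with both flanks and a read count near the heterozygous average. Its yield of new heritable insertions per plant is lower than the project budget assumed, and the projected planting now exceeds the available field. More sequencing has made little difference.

Likely cause: the filters are discarding real insertions, which inflates the projected planting. Each junction has its own repeat variant and flank. Relative efficiency e over n cycles gives relative yield e^n, so abundance can span hundreds of times, and perhaps a quarter of sites may show only one end. Recovery of any one insertion is reproducible, however.

Remedy: drop both filters and recount by agreement between pools.

1. Confirm that row and column tissue was collected separately. Shared tissue cannot exclude somatic sectors. Prefer transposition-inactive plants in future grids.
2. Check the transposon bases beyond the primer, and require alignment to begin near the junction.
3. Shift reverse-read starts eight bases left for the nine-base duplication. Sum the ends and keep one-ended sites.
4. Allow up to four equally good alignments per read, select each insertion's best-supported location, and flag ties.
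5. Merge positions within about three bases only if they share pools, since distinct insertions can be adjacent.
6. Multiply counts by the mean pool total divided by that pool's total. Derive a low floor from unrelated pools, never from other insertions' abundance.
7. Call sites above the floor in exactly one row and one column. This is the decisive test. Do not insist on twofold agreement, as tenfold gaps occur.
8. Set aside single-axis sites as probably somatic and ubiquitous sites as ancestral. Sites in several rows and columns are shared germinal insertions, to be counted once and assigned by genotyping.

Verification: row and column counts should correlate, and calls should spread evenly over pools. Inspect calls where pools rich in single-axis sites intersect. Measure your own one-ended fraction, since it varies by protocol, and test progeny for weak and one-ended calls as well as strong ones. Then recalculate insertions per plant and redo the planting estimate.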